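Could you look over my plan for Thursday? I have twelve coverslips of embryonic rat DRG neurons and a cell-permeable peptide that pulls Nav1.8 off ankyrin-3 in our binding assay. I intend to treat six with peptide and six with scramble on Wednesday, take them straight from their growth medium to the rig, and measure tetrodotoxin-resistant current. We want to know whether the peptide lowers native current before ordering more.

Add a sensitization step, because an active peptide can look inert in resting neurons. Ankyrin probably protects the extra surface channels delivered during cAMP signaling. After 24 hours of peptide or scramble, give four coverslips from each group 250 µM 8-Br-cAMP for 30 minutes at 37°C, staggered so that each is recorded immediately afterward. Leave the others unstimulated. Confirm that cAMP raises conductance in scramble cells, then compare stimulated peptide with stimulated scramble. The supporting evidence is limited, so if that rise is missing, fix the stimulation and repeat before deciding on your order.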